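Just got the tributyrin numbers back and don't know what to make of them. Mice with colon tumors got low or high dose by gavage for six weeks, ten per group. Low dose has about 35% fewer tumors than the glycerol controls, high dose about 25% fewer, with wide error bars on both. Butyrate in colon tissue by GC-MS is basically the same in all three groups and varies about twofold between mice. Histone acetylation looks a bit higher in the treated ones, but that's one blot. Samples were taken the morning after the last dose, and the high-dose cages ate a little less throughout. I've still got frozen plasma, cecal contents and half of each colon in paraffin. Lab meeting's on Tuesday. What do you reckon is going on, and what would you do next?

My best guess is a modest real effect, with the butyrate measurement taken too late to see exposure. Tributyrin-derived butyrate clears within hours, and much is absorbed before the colon, so next-morning tissue mostly reflects bacterial production. Chance remains a serious alternative with ten per group, and 35% versus 25% doesn't show that the low dose is better. Eating less can itself reduce tumors, though that wouldn't explain the low-dose result.

1. Before Tuesday, plot tumor count and size per mouse, marked by cage, alongside body weights. Use a negative binomial model for counts and show confidence intervals.
2. Stain the paraffin sections for acetyl-H3, Ki-67 and cleaved caspase-3, scoring tumor and normal mucosa blind. This is your best use of existing material, although acetylation may also have faded overnight. Repeat the blot normalized to total H3.
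3. Run a small time course, with three or four mice each at baseline, 0.5, 1, 3 and 6 hours, measuring plasma and colon butyrate and acetylation. Hold the frozen plasma and cecal contents for now, since they share the timing problem.
4. If the colon responds, repeat the low dose with groups sized from your observed variance. If it doesn't, try butyrylated starch, which delivers butyrate to the colon.

At lab meeting, I'd present this as a promising trend with exposure still untested.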